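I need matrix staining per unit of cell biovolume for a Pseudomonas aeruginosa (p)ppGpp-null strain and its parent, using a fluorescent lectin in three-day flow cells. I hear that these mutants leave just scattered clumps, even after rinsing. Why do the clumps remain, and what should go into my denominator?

They do leave aggregates, but the reason is unsettled. These may be loose cells that escape the flow, or real but delicate biofilm, so automatically including or removing them could distort your ratio.

Record a brief movie of marked fields in both strains at growth flow to spot drift, then stack both fluorescence signals. Apply one identical, considerably faster flush that preserves the parent's architecture, and repeat. At each stage, divide lectin signal by biovolume from the same stack. If the mutant-to-parent comparison changes, present both results, labelling the mutant's as matrix per residual aggregate volume.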